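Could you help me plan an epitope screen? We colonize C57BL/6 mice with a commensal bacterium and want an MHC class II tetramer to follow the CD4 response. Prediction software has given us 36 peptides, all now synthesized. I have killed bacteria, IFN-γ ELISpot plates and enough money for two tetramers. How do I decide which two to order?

ELISpot counts come from individual responding cells. Immunizing with bacteria probably spreads those cells across so many epitopes that a useful peptide can look negative. Immunize with the peptides instead, and put the bacteria in the wells.

1. Prime four groups subcutaneously with nine peptides each, using 100 µg per peptide and 25 µg LPS in incomplete Freund's adjuvant. Add an adjuvant-only group.
2. On day 12, plate 500,000 CD4 cells from draining nodes and spleen with 300,000 irradiated naive splenocytes per well.
3. Recall separately with three-peptide subpools (25 µg/mL per peptide), titrated killed bacteria, medium, an irrelevant peptide and ConA. Develop after about 46 hours.
4. Subtract medium counts. Require both peptide and bacterial responses to exceed those of adjuvant-only mice, since only bacterial recall shows natural processing.
5. Immunize new mice with promising subpools, then single peptides, because bacteria cannot distinguish pool members.

Order tetramers for two passing peptides, knowing either may fail. Evidence for this design is narrow, so confirm each by staining cells from colonized and sham-treated mice.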